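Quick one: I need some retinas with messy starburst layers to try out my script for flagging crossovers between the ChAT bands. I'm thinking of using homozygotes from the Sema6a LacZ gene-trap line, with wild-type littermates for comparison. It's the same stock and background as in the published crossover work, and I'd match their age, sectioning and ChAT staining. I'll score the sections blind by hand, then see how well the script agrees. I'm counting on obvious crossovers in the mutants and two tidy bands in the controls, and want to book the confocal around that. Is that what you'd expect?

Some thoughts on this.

Does the biology support crossovers? Yes. Sema6A signals through PlexinA2 to help separate the ON and OFF starburst processes. Without it, I expect stretches where the two ChAT bands fail to separate cleanly.

Could the gene trap leave enough normal transcript to soften the phenotype? That would concern me with an untested allele or a new background. But you are using the very stock and background in which crossovers were described. Any leakiness is already part of that phenotype.

Might age or processing hide the defect? Starburst layers sort out during early postnatal life, so age matters. Oblique sections can also blur two normal bands together. You are matching age, sectioning and staining, so both risks look small to me. Does the LacZ insertion confuse the readout? I see no reason it should, since you are detecting ChAT with an antibody.

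What if crossovers vary from field to field? I would expect some variation, with fairly normal stretches between them. That suits your purpose. You are comparing the script with blind hand scores, so each image is judged on what it contains. The wild-type littermates will show how often the script flags normal tissue.

So yes, I expect clear crossovers in the homozygotes and two tidy bands in the controls, and I am fairly confident of it. Book the confocal as planned.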